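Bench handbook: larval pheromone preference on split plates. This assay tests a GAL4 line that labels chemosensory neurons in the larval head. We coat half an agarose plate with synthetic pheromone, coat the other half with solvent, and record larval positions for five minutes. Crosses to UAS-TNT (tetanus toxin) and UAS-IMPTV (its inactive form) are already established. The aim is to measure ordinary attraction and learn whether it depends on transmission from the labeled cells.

1. **Set up a cross that expresses neither toxin.** Combine UAS-TNT with the driver's empty landing site in a matched background. This step matters most, because IMPTV can partly impair attraction. Treating it as normal may make a good attractant look feeble. Indirect toxicity is suspected but unproven.

2. **Choose the dose in these larvae.** Run a dilution series, since attraction can peak at low doses and very high doses can make neutral compounds attractive.

3. **Assay baseline, IMPTV and TNT larvae in the same sessions.** Keep IMPTV, because omitting it can exaggerate the effect of silencing. Include driver-only larvae to reveal GAL4 effects.

4. **Score each plate.** Use (time on pheromone − time on solvent)/total time. Plates are the replicates because their larvae share conditions. Call the three means B, I and T, respectively.

5. **Calculate three differences with Tukey confidence intervals.** Each answers a separate question. B − T gives the whole deficit, B − I gives the loss without synaptobrevin cleavage, and I − T gives the further loss from synaptic block, provided expression is comparable.

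6. **Report B as normal, then read the pattern.** If B − I is small with a narrow interval and both exceed T, silencing explains the deficit. Nonsignificance alone does not show equivalence. If B > I > T, call I intermediate: silencing contributes, but some loss may be nonspecific. If I and T are similarly low, you cannot credit silencing.

7. **Label the result carefully if the baseline cross fails.** Give I as attraction in IMPTV-expressing larvae, noting that normal attraction is unmeasured and could be greater. No standard factor converts I to B.

8. **Follow up a low I.** Test UAS-IMPTV without the driver, since a deficit there implicates the insertion, leaky expression or background. Confirm the neurons' role with another silencer or cell-specific rescue of a sensory mutant.

9. **Remeasure B − I whenever the driver, stimulus or dose changes.** Impairment with dilute pheromone need not extend to natural larval deposits.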